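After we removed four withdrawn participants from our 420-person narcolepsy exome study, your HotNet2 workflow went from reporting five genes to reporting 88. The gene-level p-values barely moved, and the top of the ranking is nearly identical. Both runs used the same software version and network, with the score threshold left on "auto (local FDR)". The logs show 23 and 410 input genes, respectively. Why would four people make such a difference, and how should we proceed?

The jump almost certainly comes from the automatic threshold. Your association results barely changed, but HotNet2 received 410 genes instead of 23. Local FDR depends on estimating the null distribution and the proportion of genes with signal, and when signal is sparse, small changes in that fit can move the cutoff a long way. HotNet2 essentially picks connected genes from your list, so the extra genes form larger subnetworks, probably mostly false. If you tested around 16,000 genes, rank 410 would fall near p of 0.025 by chance alone.

To confirm this, run both datasets with the top 23 genes and the same delta and random seed, provided the withdrawal terms let you reuse the old summary results. Otherwise, just compare the new top-23 run with the five genes already reported. The results should be similar. If they are not, compare the selected deltas and check whether a connecting gene slipped below the cutoff.

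Also look at the new p-value histogram and QQ plot. A pile of values near 1, common for genes with very few carriers, can destabilise the fit. If you see one, filter on cumulative minor allele count, for example at least 5 to 10.

For the final analysis, use the 416 remaining participants and replace "auto" with an explicit rule. Give -log10 p heat only to network genes with a Benjamini-Hochberg FDR below 0.5 or, if fewer than 20 pass, as is likely, to the top 20. A stricter cutoff loses real genes, and fewer than 20 may not run. Fix the rule before inspecting more modules, select delta afresh, and report all four deltas. Twenty is a working floor rather than a proven optimum, so check sensitivity with perhaps 25 and 30 genes. Padding to 50 or 100 can make most reported genes false. Run at least 100 case-control label shuffles through the same procedure, and trust modules that persist across cutoffs and beat the shuffles, while still checking each member's own evidence. With narcolepsy, also repeat without the MHC, since linked HLA genes can turn one association into an apparent module.

Treat both the five and the 88 as provisional until then, and record the threshold change in your methods. If no module is stable, report the gene-level results with a rank-based pathway test, which needs no cutoff.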